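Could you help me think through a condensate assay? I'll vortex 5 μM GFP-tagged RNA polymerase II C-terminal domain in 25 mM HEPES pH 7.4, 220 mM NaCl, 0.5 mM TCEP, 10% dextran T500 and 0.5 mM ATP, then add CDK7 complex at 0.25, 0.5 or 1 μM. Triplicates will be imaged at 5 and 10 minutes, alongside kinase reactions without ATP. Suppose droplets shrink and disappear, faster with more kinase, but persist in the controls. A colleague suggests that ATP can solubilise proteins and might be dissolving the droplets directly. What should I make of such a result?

The detail that matters for your colleague's suggestion is the ATP concentration. ATP can solubilise proteins, but that generally takes several millimolar, roughly 5–10 mM. You have about a tenth of that or less, and its contribution to ionic strength is only a few millimolar against 220 mM NaCl.

Leaving out ATP does remove both phosphorylation and any direct solubilising effect, so that control alone wouldn't separate them. Your order of addition and kinase titration do. The droplets form with the full 0.5 mM ATP already present, and they then dissolve faster as you add more kinase while ATP stays the same. Direct solubilisation wouldn't predict that dependence. Meanwhile, persistence in the kinase reactions without ATP shows that simply adding the complex and its storage buffer isn't enough to dissolve them.

I would read the result as CDK7 activity dissolving the condensates, most naturally by phosphorylating the CTD. CDK7 mainly targets Ser5 of the heptad repeats, and also Ser7. The added negative charge makes the chains repel one another and disrupts the weak contacts holding the droplets together. The amounts make sense too. If yours is the 52-repeat human domain, 5 μM protein supplies about 260 μM heptads, so there is enough ATP for extensive phosphorylation, and with one kinase per 5–20 chains, an effect within minutes is reasonable.

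Your recipe doesn't list magnesium, which the kinase needs, so include a few millimolar MgCl₂ in all reactions if it isn't already supplied. Then quantify droplet number and area at both times for each dose. With the pattern you describe, you can report that CDK7 dissolves preformed CTD droplets in a dose-dependent manner that requires ATP, as expected for phosphorylation.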